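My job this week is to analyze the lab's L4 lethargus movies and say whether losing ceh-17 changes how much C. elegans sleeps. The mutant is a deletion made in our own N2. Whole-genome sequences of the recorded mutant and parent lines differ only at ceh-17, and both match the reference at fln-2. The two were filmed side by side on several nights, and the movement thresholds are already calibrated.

I should compare the mutant directly with its parent and read the result as the effect of the deletion. I would hesitate if these were stock-center ceh-17(np1) animals. That strain carries fln-2(ot611), and this or another background variant makes its total quiescence look normal until it is outcrossed. Our line has a different origin, and the sequences already show reference fln-2 and no other difference between the strains. Further genotyping or backcrossing would have nothing to resolve.

I'll go ahead with the standard analysis. I'll subtract consecutive frames, apply our thresholds, and divide quiescent frames by total frames in ten-minute windows. Each worm counts as one replicate, with recording night as a block, and I'll give the genotype difference with its confidence interval. Our usual summary also covers lethargus length, bout durations, transitions, sleep length against preceding activity, and movement outside lethargus.

If quiescence is lower and general locomotion is normal, I'll report that ceh-17 contributes to lethargus quiescence. If it is similar and the interval is tight, I'll report an informative negative for that measure.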